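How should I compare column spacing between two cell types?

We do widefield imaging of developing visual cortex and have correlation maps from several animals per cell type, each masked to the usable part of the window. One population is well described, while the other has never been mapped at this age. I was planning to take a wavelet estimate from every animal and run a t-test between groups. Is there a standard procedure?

Before that t-test, find out whether each group's estimate differs from what its masks give alone. Wavelets return a best wavelength even when nothing repeats. With widespread correlation, the mask boundary can pull the fit toward long wavelengths, producing plausible numbers with small error bars.

1. Filter broadly, for example passing 0.05–3.2 mm, since narrow filters can manufacture periodicity. Look for recurring patches and plot correlation against distance. Modules give a dip and rebound, while widespread activity gives a steady decline.

2. Fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps over a range bracketing the expected spacing. Average the best local wavelengths for each animal.

3. Fill each animal's own mask with one constant correlation and repeat exactly the same fit. This is the essential control. If mean subtraction would erase it, use a smooth, nonperiodic falloff with matched noise.

4. Within each cell type, compare real and control wavelengths with a paired test across animals. Give both values and a confidence interval for the difference.

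5. Put the unfamiliar population's masks over clearly modular maps. If the known spacing survives, those masks can reveal comparable columns.

6. Read your between-group test as a spacing comparison only if both populations show repeating patches and differ from their controls. Otherwise, report that spacing could not be established for the one that failed.

The evidence on this artifact's size is limited, so calculate your own control values. Also, a match does not rule out modules, which could be masked or happen to share the control's wavelength. Two-photon imaging can help distinguish uniform activation from intermingled responses: high correlations for cell pairs both under 100 µm and 300–400 µm apart indicate widespread coactivation. Finally, keep your claim to the activity you recorded, because evoked and spontaneous patterns can differ.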